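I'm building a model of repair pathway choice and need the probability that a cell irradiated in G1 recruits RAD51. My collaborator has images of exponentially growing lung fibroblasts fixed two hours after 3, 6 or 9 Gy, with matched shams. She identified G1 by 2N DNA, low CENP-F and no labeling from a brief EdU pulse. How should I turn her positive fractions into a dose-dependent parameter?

Get a division-blocked measurement before fitting. Cells irradiated in G2/M can produce damaged daughters that meet all her G1 criteria, so your parameter could be positive when the truth is zero.

Ask her to repeat each dose and sham with vehicle or nocodazole, starting at 50 ng/mL, from one hour before irradiation until fixation. She should verify arrest, exclude S-phase, mitotic and 4N cells, and confirm that S/G2 foci still form. Fit the blocked irradiated fractions minus the blocked sham fraction. Her current numbers describe only cells in G1 at fixation.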